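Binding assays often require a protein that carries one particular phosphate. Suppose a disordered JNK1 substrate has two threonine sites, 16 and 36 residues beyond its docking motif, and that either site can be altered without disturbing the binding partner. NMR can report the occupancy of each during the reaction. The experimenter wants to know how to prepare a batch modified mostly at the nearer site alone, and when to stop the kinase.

Yield depends on separating the rates, which proximity scarcely does at these spacings. Convert the nearer acceptor to the faster serine and match the flanks, since they can outweigh that advantage. Keep both sites downstream, as upstream placement suppresses phosphorylation. Fit each to p(t) = 1 − exp(−kt) and calculate r = k_fast/k_slow. For independent sites, the desired fraction is [1 − exp(−k_fast t)] exp(−k_slow t), so stop at its maximum, t = ln(1 + r)/k_fast. Evidence across laboratories is mixed and exceptions are possible, so verify both occupancies in a pilot batch.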